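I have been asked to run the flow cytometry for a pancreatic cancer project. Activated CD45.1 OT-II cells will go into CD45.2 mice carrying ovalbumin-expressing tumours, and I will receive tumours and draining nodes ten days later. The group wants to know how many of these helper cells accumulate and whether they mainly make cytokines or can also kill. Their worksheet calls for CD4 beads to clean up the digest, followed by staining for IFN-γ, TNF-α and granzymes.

Activated CD4 T cells transferred into a tumour-bearing mouse can yield a large CD4-negative population within a week. That population tends to carry more granzyme, kill better and co-produce cytokines less often. The beads would discard it, so I would report too few donors, too little cytotoxicity and too high a polyfunctional percentage. A CD4 gate would do the same.

So the beads go, and CD45.1 decides what counts as a donor. Here is what I need to do.

1. I will record purity and CD4 expression on the day of injection.
2. At harvest I will gate live singlets and then CD45.1, placing the boundary with tumour-bearing mice that received no cells. My headline numbers will come from this whole population.
3. Only then will I divide donors by CD4. I will take the negative fraction, f, from unstimulated wells, because restimulation can itself lower CD4.
4. I will report counts, granzymes and peptide-induced cytokines overall and by subset. The total should equal the CD4-positive count divided by (1 − f). Overall frequencies weight the positive subset by (1 − f) and the negative subset by f.
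5. I will check that the negative cells carry TCRβ, respond to ovalbumin peptide and lack CD8, B-cell, NK, myeloid and erythroid markers. Staining CD4 after permeabilisation will test for internalisation.
6. I will sort both subsets and culture each for 16 hours, at ten effectors per target, with an equal mix of differently labelled MHC-II-positive targets bearing cognate or irrelevant peptide. Percent killing is 100 × (1 − R/R₀), where R is the surviving cognate-to-irrelevant ratio with effectors and R₀ is that ratio without them.

The evidence is narrow, resting on one transgenic specificity in mouse melanoma, so I need my own f for both pancreas and node. If it is negligible, CD4 gating will have made little difference.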